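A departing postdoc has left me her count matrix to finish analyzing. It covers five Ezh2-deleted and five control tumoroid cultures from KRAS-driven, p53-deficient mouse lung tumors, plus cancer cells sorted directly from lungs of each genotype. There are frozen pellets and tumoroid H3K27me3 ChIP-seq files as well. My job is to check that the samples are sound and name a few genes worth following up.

Most people would start by plotting Hox fold changes as a sanity check. If I did that, I could end up discarding sound samples. These cancer cells derepress Hox when grown flat, but I have only tumoroids and tumors, where Hox should be silent regardless of genotype. Null tumoroids hang on to H3K27me3 at Hox, Sox and Nkx promoters. Perhaps EZH1 keeps up when division is slow, though that has not been established.

So the pellets will settle sample quality, through westerns for EZH2 and total H3K27me3. I will view Hox counts before the low-count filter hides them and record silent genes as unexpressed. Since the expectation comes from just one model, I will also inspect those promoters in our own tracks.

For follow-up, I want lineage genes that actually lose the mark, with Foxp2 the likely example. I will analyze tumoroids and sorted cells separately, take shared increases with log fold change above 0.5 and FDR below 0.05, and retain those with at least twofold peak loss. Rescue with active versus inactive EZH2 comes next.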